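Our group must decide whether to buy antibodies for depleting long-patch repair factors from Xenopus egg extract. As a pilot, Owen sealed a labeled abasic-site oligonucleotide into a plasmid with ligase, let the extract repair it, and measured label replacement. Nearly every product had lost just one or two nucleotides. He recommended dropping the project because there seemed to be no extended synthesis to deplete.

Replacement data reveal only the repair that a particular substrate permits. Owen's circles were relaxed by construction, and in egg extract negative supercoiling can turn long patches from rare to predominant. Postpone the decision until he has compared gyrase-treated and mock-treated aliquots. He should incubate with ATP for around three hours at 37°C, phenol-extract, precipitate and verify the topologies on a chloroquine gel, then assay both in the same extract. The effect has had little independent testing, so let that pilot guide the purchase. If long patches appear, use the supercoiled substrate for the depletions.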